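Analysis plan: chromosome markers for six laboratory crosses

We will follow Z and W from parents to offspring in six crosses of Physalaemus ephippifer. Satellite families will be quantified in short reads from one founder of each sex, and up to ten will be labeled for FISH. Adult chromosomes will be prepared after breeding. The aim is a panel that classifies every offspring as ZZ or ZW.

Each read count combines a family's autosomal and sex-linked copies in one founder. Female/male ratios therefore conceal positional differences, understate W clusters when autosomal copies are plentiful, and can rank an autosomal polymorphism first. Support for each failure comes largely from a lone family in this species.

**First round.** We will map the highest-ratio family and three highly or moderately abundant families near 1, with the most abundant eligible. This split is a starting choice, as the best one is unknown.

**Acceptance.** Probes will be hybridized to all parents, including both sequenced founders. A probe passes if its position or intensity consistently separates Z from W. Sites present on only some Z chromosomes will not be used to call sex.

**Second round.** Biased candidates will begin with the most abundant in each direction. Rare families with ratios of at least 2 or no male reads will stay in reserve, because they yield W-exclusive probes in a fish, though their worth in frogs remains open.

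If only the biased probe passes, we will map further biased families next. If an unbiased probe passes or the leader is autosomal, we will allot three of the six remaining probes to abundant families irrespective of ratio.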